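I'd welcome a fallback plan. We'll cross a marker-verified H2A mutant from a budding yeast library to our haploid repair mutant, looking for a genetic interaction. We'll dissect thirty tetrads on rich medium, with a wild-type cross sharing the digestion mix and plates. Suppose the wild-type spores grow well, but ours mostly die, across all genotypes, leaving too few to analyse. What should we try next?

Most people would blame overdigestion, but that should also hurt the wild-type spores treated alongside. I'd look instead at the parent accepted on its markers alone. An established stock can carry more genetic material than its description admits, and the consequences get read as results. Certain wheat deletion lines retain a chromosome fragment too small to see, so genes on it are mapped to the wrong place, however often the test is repeated.

Your surplus could be a whole chromosome set. The cross would then be triploid, and its unbalanced spores could pass for synthetic lethality.

H3/H4 library strains can apparently become diploid without losing the ability to mate, and I'd suspect the same of yours. Measure both parents' DNA by flow cytometry beside known haploids and diploids. A doubled parent should match the diploid. Even if both are haploid, remake the H2A allele in a fresh haploid, since strong H3/H4 phenotypes can be lost or aggravated by rebuilding. Make the control the same way, confirm sequence and ploidy, and repeat the cross with several independent isolates.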